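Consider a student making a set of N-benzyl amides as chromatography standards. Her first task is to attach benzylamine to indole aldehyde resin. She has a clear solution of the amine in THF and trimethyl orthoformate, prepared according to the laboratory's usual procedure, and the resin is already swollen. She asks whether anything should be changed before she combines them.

She should proceed as usual. A change is needed when a poorly soluble, unprotected ω-amino acid must be loaded from 3:2 acetic acid/methanol. There, limited evidence favors plentiful 3 Å molecular sieves, removed before reduction, for roughly triple the loading that orthoformate affords.

Her benzylamine, however, is already dissolved in THF, so she has no need of that medium or reason to assume the same gain. She forms the imine in her existing mixture, reduces it, washes the resin and measures its loading in the normal way.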